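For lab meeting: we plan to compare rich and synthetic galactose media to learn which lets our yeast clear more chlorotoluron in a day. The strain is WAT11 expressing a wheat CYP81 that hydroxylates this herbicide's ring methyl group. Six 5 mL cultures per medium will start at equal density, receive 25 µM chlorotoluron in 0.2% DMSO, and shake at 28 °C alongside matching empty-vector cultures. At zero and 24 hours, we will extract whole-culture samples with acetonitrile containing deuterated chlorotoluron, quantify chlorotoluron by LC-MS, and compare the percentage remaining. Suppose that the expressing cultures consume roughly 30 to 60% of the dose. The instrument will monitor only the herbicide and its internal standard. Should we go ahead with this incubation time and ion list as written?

I want to know which medium leaves less chlorotoluron after a day, so I first wonder whether 24 hours could hide a difference. If both sets of cultures exhausted the dose, they would look identical. But consuming 30 to 60% leaves between 25 × 0.7 = 17.5 µM and 25 × 0.4 = 10 µM, which is easily measured and leaves room for a difference in either direction.

The rate may well change during the day. Galactose both induces the enzyme and gets eaten, and rich medium may grow more cells while allowing plasmid loss or leaving less oxygen for the P450. Better growth could therefore give poorer clearance. That would matter if I were claiming initial rates or activity per cell, but here those effects are part of how well each medium performs.

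Next I wonder about leaving the product off the ion list. The hydroxymethyl metabolite could be oxidized further, be conjugated or compete for the enzyme. Its level would reflect both formation and removal, so it could actually rank the media misleadingly. Loss of the parent counts each converted molecule once, whatever happens afterward, and the expected loss is large compared with ordinary LC-MS imprecision.

Could the parent disappear without being metabolized by the CYP81? Uptake or binding to cells would mislead me in a supernatant assay, but whole-culture acetonitrile extraction should recover that material. The matching empty-vector cultures reveal native metabolism, chemical loss and evaporation in each medium. Rich medium may suppress ionization more, but the deuterated standard should track that, including changes as the medium is spent. The DMSO is low and equal throughout.

None of these possibilities undermines the comparison, so I would go ahead with the 24-hour incubation and the two-compound ion list as written. I expect clear depletion in the expressing cultures and little in the controls. I cannot say which medium will win, but I am confident that the design measures the right thing, and fairly confident that six cultures each will resolve a practically useful difference.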